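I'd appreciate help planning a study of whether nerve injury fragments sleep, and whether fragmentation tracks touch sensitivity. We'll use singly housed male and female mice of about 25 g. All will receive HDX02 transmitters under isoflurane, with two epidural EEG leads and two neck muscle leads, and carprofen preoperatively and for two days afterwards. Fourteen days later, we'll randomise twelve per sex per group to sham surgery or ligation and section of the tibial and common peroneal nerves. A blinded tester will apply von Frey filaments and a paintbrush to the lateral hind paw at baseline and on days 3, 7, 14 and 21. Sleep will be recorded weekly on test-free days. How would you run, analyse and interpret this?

A transmitter of roughly 2 g is a noticeable load for a 25 g mouse, and implantation could alter posture or paw sensitivity. However, both groups carry it, fourteen days allows recovery, and carprofen will have long cleared. To mask spared nerve injury, it would have to push sham thresholds close to the floor, which is unlikely and would show at baseline. Placing the device away from the tested hindquarter is sufficient.

The correlation needs more care. If injury changes both sleep and sensitivity, pooling groups will correlate them even when they are unrelated among injured mice. Thresholds may also bunch near the lowest filament, so fine filaments and graded brush scores are useful.

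The design can run as planned. Take sensory and sleep baselines late in recovery, spare the sural nerve, and record undisturbed 24 to 48 hour sessions around days 5, 12 and 19, switching transmitters off between sessions. Score wake, NREM and REM in four-second epochs, with brief arousals per hour of NREM as the primary outcome and bout length and total sleep as secondary outcomes, separated by light phase. Fit mixed models with group, time, their interaction, sex and baseline, plus a random mouse effect. Then relate fragmentation to the nearest log threshold within injured animals, separating between-mouse from within-mouse variation. More arousals and shorter bouts than in shams would show that injury fragments sleep, even with unchanged total sleep. A within-group association would show that fragmentation tracks sensitivity without establishing causation, while 24 injured mice could miss a modest correlation.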